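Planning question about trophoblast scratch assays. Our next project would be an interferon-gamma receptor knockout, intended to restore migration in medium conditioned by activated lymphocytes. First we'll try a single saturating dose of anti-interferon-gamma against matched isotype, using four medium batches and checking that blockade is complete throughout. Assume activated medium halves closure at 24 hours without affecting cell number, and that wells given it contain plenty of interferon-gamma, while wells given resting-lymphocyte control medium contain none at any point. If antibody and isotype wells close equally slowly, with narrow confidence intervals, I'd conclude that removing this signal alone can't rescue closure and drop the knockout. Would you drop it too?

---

The inference depends on whether the antibody removes everything that the knockout would remove, so I would look for places where they differ. The usual one is incomplete neutralization, through too little antibody or decay overnight. You are verifying complete blockade throughout, and provided that means the trophoblasts show no interferon response, this gap is closed.

A knockout would also remove signalling that begins before the antibody arrives, or that comes from the cells' own cytokine. However, the control wells never contain interferon-gamma, which argues against a standing autocrine loop. Any production induced by activated medium would fall under your blockade check. A receptor function independent of ligand is conceivable, but nothing here points to one, and it would be a different hypothesis from the one behind your project.

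What about interferon-gamma acting on the lymphocytes during conditioning and making them release other inhibitors? Antibody added afterwards would leave those in place, but so would deleting the receptor in trophoblasts. The same goes for redundancy with TNF or other cytokines, and for nutrient depletion. Interferon-gamma could be sufficient to slow closure while its removal achieves nothing, and your wording, that removing this signal alone cannot rescue closure, already allows for that.

Finally, could the assay hide a real rescue? Halved closure leaves plenty of room for recovery, unchanged cell number makes death or proliferation an unlikely explanation, and the isotype covers general effects of adding immunoglobulin. Four batches with narrow intervals make it unlikely that you have missed a worthwhile effect or been misled by one odd preparation.

So yes, I would drop it too. With that result, I would be fairly confident that the receptor knockout would also fail to restore closure in this medium.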